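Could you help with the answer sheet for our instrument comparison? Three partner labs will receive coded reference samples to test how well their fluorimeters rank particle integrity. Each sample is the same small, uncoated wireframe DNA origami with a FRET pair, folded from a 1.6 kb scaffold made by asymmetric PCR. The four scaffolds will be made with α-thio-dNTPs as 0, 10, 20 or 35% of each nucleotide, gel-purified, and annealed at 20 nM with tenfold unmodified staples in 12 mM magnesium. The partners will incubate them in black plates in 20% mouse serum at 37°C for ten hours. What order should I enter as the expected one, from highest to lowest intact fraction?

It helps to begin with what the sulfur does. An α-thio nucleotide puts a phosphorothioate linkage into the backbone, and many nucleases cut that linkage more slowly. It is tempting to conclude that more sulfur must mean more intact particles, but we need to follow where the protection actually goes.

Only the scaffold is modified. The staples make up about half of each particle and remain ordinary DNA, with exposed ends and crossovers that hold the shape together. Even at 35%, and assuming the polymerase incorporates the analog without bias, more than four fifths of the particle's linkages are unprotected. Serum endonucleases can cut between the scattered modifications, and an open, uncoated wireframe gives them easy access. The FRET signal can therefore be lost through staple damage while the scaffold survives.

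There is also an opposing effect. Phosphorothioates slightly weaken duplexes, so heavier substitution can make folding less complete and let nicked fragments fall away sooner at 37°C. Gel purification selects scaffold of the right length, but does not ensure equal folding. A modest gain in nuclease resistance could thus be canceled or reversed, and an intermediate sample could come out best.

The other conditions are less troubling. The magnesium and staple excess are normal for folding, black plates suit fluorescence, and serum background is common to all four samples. The assumption up to here is that protection and folding damage are both too uncertain to rank. But must they cancel across the whole series? A little sulfur may protect too few sites to matter, while a lot may spoil assembly and leave loose DNA for nucleases. That would give a peak between the extremes, and the question becomes where it lies.

No count of linkages will place it. In the limited experimental data on small wireframes, survival tends to be best near 15–20%, where about half the particles last ten hours, against roughly a quarter without modification. So scaffold protection does matter despite the ordinary staples. At 35%, folding is already impaired and part of the gain is lost, while 10% adds very little. Weaker pairing is a plausible but unproven cause, and the optimum is only approximate for a new design.

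Enter 20% > 35% > 10% ≈ 0%. The last two risk swapping places, so accept them in either order. Before shipping, run one replicated serum incubation of your own batches to confirm that the peak falls at 20%.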